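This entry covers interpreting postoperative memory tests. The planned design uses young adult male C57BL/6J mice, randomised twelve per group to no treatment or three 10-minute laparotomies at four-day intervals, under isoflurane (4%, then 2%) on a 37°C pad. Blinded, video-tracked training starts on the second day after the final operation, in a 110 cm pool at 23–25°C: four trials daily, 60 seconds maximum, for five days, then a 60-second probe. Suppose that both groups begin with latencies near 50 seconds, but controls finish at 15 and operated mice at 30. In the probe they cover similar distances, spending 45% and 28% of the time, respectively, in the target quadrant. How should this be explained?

The water maze was developed for rats, and it assumes that animals stay warm, swim competently and want to escape. Mice chill faster and float more readily, and yours begin with healing abdominal wounds. Could that explain the latencies? Operated mice would need to swim at about half the control speed, yet they cover similar distances in the probe. Soreness should also ease over the days in which the gap grows. The similar starting latencies are only modest reassurance, being near the 60-second ceiling, but slow swimming cannot readily explain equal distance with a different search location.

Cooling could also impair learning during training, especially with shaved abdomens. It would have to be substantially worse in operated mice over several days. Young adult C57BL/6J mice generally manage four short trials at 23–25°C well, provided they are dried and warmed between them, and your controls show that the task is learnable. The heated pad makes hypothermia during surgery an unlikely cause too.

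The remaining limit is attribution. Your controls receive neither anaesthesia nor surgery, so the comparison includes isoflurane, tissue injury and postoperative stress together. Three brief anaesthetics are probably the smaller contribution, but separating them would require an anaesthesia-only group.

The best explanation is that repeated laparotomy under isoflurane impaired spatial learning and memory in the early postoperative period. Operated mice improved, but their 28% in the target quadrant is close to the 25% expected by chance, whereas controls at 45% clearly learned the location. Because acquisition was already poorer, the probe does not show a separate defect in retention, and these results do not establish a mechanism or a lasting deficit.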